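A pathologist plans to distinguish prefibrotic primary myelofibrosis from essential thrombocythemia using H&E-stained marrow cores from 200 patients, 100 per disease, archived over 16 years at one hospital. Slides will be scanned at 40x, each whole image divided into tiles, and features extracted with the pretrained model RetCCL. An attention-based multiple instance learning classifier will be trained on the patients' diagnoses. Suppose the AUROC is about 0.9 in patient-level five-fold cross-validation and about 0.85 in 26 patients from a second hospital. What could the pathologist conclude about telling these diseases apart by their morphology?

Let's follow the marrow to the score. We fix, decalcify, section and stain a core, then store it for up to 16 years, so the scan records handling as well as disease. Tiling keeps cellularity and megakaryocyte appearance but loses wider architecture, while admitting bone, clot and background. RetCCL encodes all of these, and attention weights whatever predicts the diagnosis.

Could we be classifying irrelevant material? To reach 0.9, clot, bone or fading would have to track diagnosis strongly. That could happen in one archive, but to reach 0.85 elsewhere, the same accident would have to recur in another laboratory. Real marrow differences are much likelier, since these diseases differ in cellularity, granulopoiesis and megakaryocyte atypia. We can check that high-attention tiles contain marrow.

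At the final number, we have only 26 external patients, giving uncertainty of roughly 0.15 to 0.2. That leaves accuracy imprecise, but the result is well above chance.

We can therefore conclude that H&E morphology carries substantial information separating these diseases as currently diagnosed, and that it probably transfers between hospitals. The scores alone do not tell us which features matter or whether the model outperforms a haematopathologist.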